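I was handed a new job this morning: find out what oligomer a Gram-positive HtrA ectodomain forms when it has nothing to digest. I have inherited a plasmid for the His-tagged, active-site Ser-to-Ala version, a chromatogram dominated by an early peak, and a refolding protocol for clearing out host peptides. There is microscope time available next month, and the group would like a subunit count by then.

My first thought is to refold and make grids, but everything I have concerns a mutant, and that substitution can make a monomeric HtrA assemble. Refolding might remove peptides, yet the alanine would still be there. A beautiful map would not help either, since cryo-EM would largely overlook small monomers.

So I will order reversion primers first and change nothing else in the construct. I should test for self-digestion before fearing it, because these ectodomains can survive purification while active.

I will take both proteins through native nickel and sizing steps, saving every peak. The wild type must be full length on a gel and cut β-casein at 37°C with each at 10 µM. Next come paired column runs at 10, 50 and 200 µM, with light scattering if apparent mass over sequence mass is unclear.

My answer will come from substrate-free wild type, even if it is a monomer. I do not know how widespread the mutation effect is, so the two may agree. If I cannot get intact wild type, I will call the count provisional.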